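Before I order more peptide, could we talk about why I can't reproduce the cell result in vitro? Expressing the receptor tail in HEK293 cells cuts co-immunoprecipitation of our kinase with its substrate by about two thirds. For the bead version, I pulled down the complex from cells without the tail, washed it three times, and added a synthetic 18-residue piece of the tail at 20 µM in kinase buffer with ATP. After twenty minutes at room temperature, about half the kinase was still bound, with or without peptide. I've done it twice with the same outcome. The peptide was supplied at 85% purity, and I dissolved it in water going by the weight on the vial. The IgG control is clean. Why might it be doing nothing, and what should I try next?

My best bet is that the tail blocks binding rather than breaking up existing complexes. A simple competitor could lower your co-IP in cells yet do nothing on washed beads, where released kinase is too dilute to rebind much. Test this before reordering by preincubating peptide with separately expressed kinase and substrate, then mixing them and pulling down.

Your endpoint could also hide faster release if half the complex is labile and the rest is stuck. Sample beads and supernatant at 0, 2, 5, 10 and 20 minutes, with and without ATP, since phosphorylation itself may drive release. If ATP alone acts quickly, washing may have removed bound ADP, bypassing a slow step that the tail normally speeds. To check, preincubate beads with 10 µM ADP and 10 mM MgCl2 for about 15 minutes, then add 100 µM ATP at 16 °C, with and without peptide. Look for slower release that the peptide restores.

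Next, the 18-mer may bind too weakly or lack a necessary flanking region or phosphorylation. Titrate to about 200 µM, checking the pH because residual TFA can acidify the buffer. Your nominal 20 µM is probably nearer 10 to 15 µM, given impurities, counterions and water, which alone is unlikely to explain no effect. Spin the stock and measure A280 if it contains tryptophan or tyrosine.

Finally, the tail may need a cellular partner. Compare purified full-length tail, lysate from tail-expressing cells and control lysate in both assay formats. If purified tail works, you need a longer or modified fragment. If only tail lysate works, suspect a cofactor or modification. If neither does, map the required region by truncations in cells before buying anything.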